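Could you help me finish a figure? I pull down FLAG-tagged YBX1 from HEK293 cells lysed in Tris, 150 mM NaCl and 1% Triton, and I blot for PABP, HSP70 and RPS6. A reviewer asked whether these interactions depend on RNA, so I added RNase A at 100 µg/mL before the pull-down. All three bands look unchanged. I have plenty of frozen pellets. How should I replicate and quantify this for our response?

Writing "RNA-independent" now could mislabel partners that are attached entirely through RNA. Some mRNA-protein particles withstand that much RNase A at 150 mM NaCl, apparently because their RNA is buried until salt loosens them. Replicating your conditions would preserve the ambiguity.

1. Divide pre-cleared lysate into pairs at 150, 450 and 600 mM NaCl, so that the salt is present during digestion.
2. Give one tube per pair 100 µg/mL RNase A and the other buffer.
3. Try 30 minutes at 25 °C, adjusting this unvalidated starting point by measuring surviving RNA.
4. Immunoprecipitate, wash identically and blot, in about four independent experiments.
5. At each concentration, divide partner/YBX1 with RNase by partner/YBX1 without it.

Judge each partner at the highest salt its undigested control tolerates. A ratio near one at 150 mM that falls there indicates a protected RNA bridge. A ratio staying near one suggests protein-mediated binding, although not necessarily direct contact. If salt alone removes a partner, try an intermediate concentration. Check persistent PABP with RNase I, because RNase A cuts poly(A) poorly.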